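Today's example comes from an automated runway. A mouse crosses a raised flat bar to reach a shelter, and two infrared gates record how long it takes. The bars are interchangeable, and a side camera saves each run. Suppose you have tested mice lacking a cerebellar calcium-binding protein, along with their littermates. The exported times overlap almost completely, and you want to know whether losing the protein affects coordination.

Notice what triggers those gates: any body passing through, upright or on its belly. A mildly impaired mouse can sometimes crawl about as fast as its littermate walks, and the instrument gives them the same number.

So your most important job is to watch the footage. Hide the genotypes, fix your definitions, and give every run one label. Belly clear, paws stepping on top? That's a walk. Belly dragging or limbs clasping the sides? That's a crawl. A fall, a jump or a slip needing rescue is a failure. Now divide walks by all attempts, failures included. This is walking success, and it should be a main outcome.

You need it at several widths, because a difference may emerge only in the middle of the range or only on the thinnest bar. Try 12, 10, 8 and 6 mm, checking with controls that these run from easy to hard. Train for two days, then film three runs per width, widest first, with belly and hindlimbs in view.

Your sample size is the number of mice. Ask whether each walked most of its runs, and compare genotypes with Fisher's exact test at each width. With four widths, your threshold is 0.0125.

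Only now turn to times and hindlimb slips, measured over a fixed central stretch, say 70 cm, and reported by style. Keep just the walks and you may discard your worst animals. Clasping might also leave fewer chances to slip, though that is an inference.

Next, check whether weight or weakness on a hanging wire explains any crawling, and seek confirmation on a horizontal ladder, looking at short steps, limb coordination and rhythm.

Labs get mixed results here, and some crawling lines are slow, so compare crawled and walked times on the same bar yourself. You may say "no impairment detected" only when style, failures, slips and times all match on challenging bars.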